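Stop the clock when the fast cases finish, and you will record the slow ones as doing nothing. Take reactive ceramics for bone repair. They can seem harmless to red blood cells in the customary hour-long test, yet burst many within a day, possibly by gradually changing the surrounding liquid.

Or take enzymes that break open bacteria. A weakened variant can leave a suspension cloudy throughout a run timed for the normal enzyme, and then clear it rapidly, possibly once enough wall damage has built up.

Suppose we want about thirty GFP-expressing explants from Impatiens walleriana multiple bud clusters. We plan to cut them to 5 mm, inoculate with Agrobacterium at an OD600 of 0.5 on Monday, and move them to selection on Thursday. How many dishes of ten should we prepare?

Thursday is our borrowed stopping point, and like those short assays it will miss a late response. We would get only a few fluorescent shoots, and calculate that the job needs an enormous number of dishes.

For unexplained reasons, these clusters need six or seven days with the bacteria. Unlike an assay, though, a co-culture can be overrun while we wait. So use filter paper without agar, wetted with only 40 µL of inoculation medium per 100 mm dish, which restrains growth for up to ten days. Expect about 30% to express. Prepare ten dishes plus spares, keep them dark at 24°C, and book the transfer for Sunday or the following Monday.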